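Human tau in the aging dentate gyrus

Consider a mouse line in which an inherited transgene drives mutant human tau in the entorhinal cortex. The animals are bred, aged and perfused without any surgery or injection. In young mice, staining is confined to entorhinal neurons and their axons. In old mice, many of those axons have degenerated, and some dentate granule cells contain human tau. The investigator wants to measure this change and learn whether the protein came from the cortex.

A neuron that contains a foreign protein has either taken it up or made it. When an AAV-delivered protein destroys a projection, a leading explanation for downstream staining is that dying terminals released vector into the target. A clean reporter-only group cannot answer that concern at any dose, since its terminals stay whole.

These mice, however, inherited their transgene. Their axons hold no vector particles, so a reporter co-injection is unnecessary and the standard analysis applies.

Sample evenly spaced sections with the ages concealed. Count granule cell bodies containing human tau, using a neuronal counterstain to separate them from nearby fibers, and set the background with nontransgenic littermates. For each mouse, calculate 100 times the positive cells divided by the granule cells examined, then compare ages with the animal as the unit.

As with any regionally restricted line, check for promoter leak by in situ hybridization. If the positive granule cells lack human tau RNA while entorhinal neurons show it clearly, the result supports transfer of the protein.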